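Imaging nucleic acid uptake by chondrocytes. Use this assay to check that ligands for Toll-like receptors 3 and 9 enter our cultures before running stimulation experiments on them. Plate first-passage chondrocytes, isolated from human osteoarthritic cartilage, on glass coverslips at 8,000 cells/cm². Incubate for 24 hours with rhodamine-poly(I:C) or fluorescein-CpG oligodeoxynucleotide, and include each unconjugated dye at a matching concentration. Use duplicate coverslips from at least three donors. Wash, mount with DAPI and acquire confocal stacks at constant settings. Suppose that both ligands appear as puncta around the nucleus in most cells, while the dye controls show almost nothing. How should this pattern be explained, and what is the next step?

Poly(I:C) and CpG oligodeoxynucleotides are large, negatively charged molecules that do not diffuse across membranes. Cells take them up by endocytosis, and the vesicles move along microtubules toward the nucleus as they mature into late endosomes and lysosomes. TLR3 and TLR9 encounter their ligands within this endosomal system.

Perinuclear puncta are therefore the expected appearance of endocytosed ligand. Their position within the confocal stack distinguishes them from material stuck to the surface, and the nearly blank dye controls argue against free fluorophore or autofluorescence as the source. Seen in most cells from each donor, the pattern means that both ligands enter these cultures without a transfection reagent.

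One might wonder whether uptake occurs only because isolation has removed the dense, negatively charged cartilage matrix, which could keep nucleic acids away from the cells. That would matter for a claim about chondrocytes in an intact joint. Here, however, the stimulation experiments will use the same kind of monolayer, so access to the cells will be the same as in the imaging assay, and the conclusion holds.

Proceed to stimulation, keeping the passage, plating density and medium the same. Treat cells from each donor with unlabelled ligands over a dose range that includes the imaging concentration, alongside untreated wells and a non-CpG control oligonucleotide. Measure responses such as IL6, IFNB1 and MMP13 transcripts at about 6 and 24 hours to learn whether uptake leads to signalling.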